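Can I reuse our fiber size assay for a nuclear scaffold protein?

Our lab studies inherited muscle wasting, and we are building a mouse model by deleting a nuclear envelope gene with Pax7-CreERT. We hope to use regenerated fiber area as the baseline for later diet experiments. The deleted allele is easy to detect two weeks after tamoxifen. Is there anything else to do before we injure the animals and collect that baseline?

Best answer: Blot for your protein in freshly isolated satellite cells after tamoxifen. If it has disappeared, one injury is enough. If it remains, extra waiting may not help, and your baseline could look misleadingly healthy. CaMKII, for example, appears to survive three months or longer in these nondividing cells, although that evidence is preliminary and your target may differ.

To clear a persistent protein, injure all groups once to force division and allow eight weeks for repair. Confirm its absence in myoblasts from separate injured mice, then reinjure the same muscle and collect your baseline 14 days later.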